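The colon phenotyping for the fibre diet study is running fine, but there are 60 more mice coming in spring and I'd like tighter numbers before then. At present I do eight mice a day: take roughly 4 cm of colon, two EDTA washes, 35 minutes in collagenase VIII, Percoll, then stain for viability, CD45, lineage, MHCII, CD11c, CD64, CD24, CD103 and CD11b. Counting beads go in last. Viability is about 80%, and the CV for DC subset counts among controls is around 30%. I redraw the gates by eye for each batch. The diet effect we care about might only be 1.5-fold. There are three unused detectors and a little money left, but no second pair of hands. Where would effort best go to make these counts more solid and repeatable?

Put most of the effort into tissue sampling and cell recovery, and add two antibodies. Beads added last correct for acquisition volume, but not for cells lost during digestion, Percoll and washing.

1. Try dropping Percoll, which is probably your most variable step and costs you time. Filter, wash and stain the digest directly, keeping the gradient only if debris or acquisition time becomes unmanageable.
2. Take the same anatomical segment, measure it unstretched, and weigh it blotted. Report counts per centimetre and per gram, since fibre can change colon length and mass.
3. Add CD14 and CD26. The colonic CD103−CD11b+ gate can include CD64−CD24+ macrophages, which could blur or mimic a modest diet effect. In each mouse, count the CD26+ cells as DCs, whether CD14+ or CD14−, and record the CD14+CD26− probable macrophages separately. Your earlier counts for this gate probably include them.
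4. Balance diets within each day, alternate the processing order, and include day in the analysis of log counts.
5. Reserve one collagenase lot, and fix the volume, mincing and shaking. Add DNase I at about 50 µg/ml if you don't already.
6. Use a gating template with consistent cytometer settings, making any adjustments blind to diet. Regating old files this way will show how much variation gating contributes.

Before spring, split minced tissue from four to six colons and compare duplicate preparations with and without Percoll, trying the new stains alongside. Spend the money there, on the antibodies and on enzyme.

Even at a 30% CV, about ten mice per group gives roughly 80% power for a 1.5-fold effect, assuming independent animals. Diet is delivered by cage, so spread each diet over as many cages as possible and account for cage in the analysis.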